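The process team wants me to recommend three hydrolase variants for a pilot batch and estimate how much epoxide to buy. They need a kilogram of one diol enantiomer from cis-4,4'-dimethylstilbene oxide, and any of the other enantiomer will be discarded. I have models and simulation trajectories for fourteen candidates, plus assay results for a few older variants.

The purchase depends on the wanted fraction, (1 + ee)/2, so everything rests on the signed enantiomeric excess. I could count near-attack frames, but each reacting carbon bears an aryl group. Those trajectories miss the clashes and orbital alignment that develop at the transition state. Errors around 10 kJ/mol are plausible, enough to turn an expected 95:5 mixture into mostly waste.

I'll build a 300–350 atom pocket cluster for each candidate and locate both ring-opening transition states with B3LYP-D3(BJ)/6-31G(d,p). I'll refine their energies with 6-311+G(2d,2p) single points, adding zero-point and SMD corrections (dielectric constant 4). Taking ΔΔE as unwanted minus wanted gives ee ≈ tanh(ΔΔE/2RT). My three picks need large positive gaps and reasonable barriers.

The approach is only lightly tested, so older variants of both preferences go first as a check. Even then, errors of several kJ/mol make my purchase estimate a range. I'll ask for a small reaction with each pick, and we'll size the order from measured ee and yield.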